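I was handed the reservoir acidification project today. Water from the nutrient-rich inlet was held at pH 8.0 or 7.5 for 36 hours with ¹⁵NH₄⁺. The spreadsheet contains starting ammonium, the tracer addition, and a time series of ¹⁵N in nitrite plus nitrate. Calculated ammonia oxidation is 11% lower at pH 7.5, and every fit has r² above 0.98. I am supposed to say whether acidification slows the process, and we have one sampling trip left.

Writing "11% inhibition" now would treat a drop in labeled product as a drop in oxidation. The spreadsheet assumes that ammonium kept its initial ¹⁵N fraction, F, through 36 hours of uptake and regeneration of unlabeled ammonium. Each rate is really about the true rate multiplied by mean F over initial F.

Could that matter enough? Suppose F decayed exponentially to 80% of its starting value in controls and 60% in acidified water. The multipliers would be about 0.90 and 0.78, so identical rates would look roughly 13% apart. Both fits would be excellent, and replicates would agree. Nobody followed F, and there is no general correction factor, so I need new bottles.

First, at each pH I will pair ¹⁵NH₄⁺ plus unlabeled nitrite with ¹⁵NO₂⁻ plus unlabeled ammonium, all at 1 µM. The second set reveals ammonia oxidation as incoming unlabeled nitrite, whatever happens to F.

At 0, 12, 24 and 36 hours, I will measure nitrite and nitrate concentrations and ¹⁵N fractions, clearing nitrite from the nitrate aliquots with sulfamic acid. If the lab can manage it, I will also follow F and use its time average as my divisor.

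For each interval in the nitrite-labeled bottles, taking f as nitrite's mean ¹⁵N fraction, I will compute nitrite oxidation as N = Δ[¹⁵NO₃⁻]/(f × Δt). Ammonia oxidation is then Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N.

That assumes nothing else makes or consumes nitrite, so I must see its lost ¹⁵N turn up in nitrate. I also need enough turnover to shift nitrite's labeling measurably. If ammonium is subsaturating or differs with pH, I will compare first-order rate constants as well.

Finally, I will put the two pH effects side by side. A wider gap between methods in acidified water would point to treatment-dependent bias. Until the decrease survives correction or the nitrite estimate, my summary will give apparent rates and say that slower oxidation and faster dilution are indistinguishable.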